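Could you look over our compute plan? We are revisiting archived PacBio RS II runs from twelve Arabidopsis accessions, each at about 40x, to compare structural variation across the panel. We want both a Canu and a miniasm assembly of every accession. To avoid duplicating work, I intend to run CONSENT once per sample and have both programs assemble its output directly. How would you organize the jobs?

Send each accession's raw reads through Canu, including its own correction. Sharing CONSENT output can leave Canu's contigs over ten times shorter and a third of the sequence missing, which could masquerade as deletions, even while miniasm looks healthy.

For miniasm, compare correcting first with assembling raw reads and polishing, since correction can also break its contigs. Evidence is limited, so pilot these routes on one whole, real accession, as small or simulated tests can mislead. Check NGA50, base accuracy and assembled length against genome size before launching the rest.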